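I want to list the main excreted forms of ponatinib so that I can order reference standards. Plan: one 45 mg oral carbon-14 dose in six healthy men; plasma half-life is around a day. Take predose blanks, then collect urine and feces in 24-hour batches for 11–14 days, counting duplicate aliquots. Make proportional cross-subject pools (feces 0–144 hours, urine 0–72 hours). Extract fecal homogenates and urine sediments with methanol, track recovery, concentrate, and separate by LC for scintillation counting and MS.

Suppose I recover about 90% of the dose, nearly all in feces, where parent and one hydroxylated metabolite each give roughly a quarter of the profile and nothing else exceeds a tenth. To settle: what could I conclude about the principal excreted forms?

Your fecal pool stops at 144 hours while collection runs for up to two weeks, so I would first consider whether the tail could hide another major product. Six days is about six plasma half-lives of the parent. Even allowing for gut transit and longer-lived metabolites, I would roughly expect 80–90% or more of the fecal label to fall within the pool. If 15% came later, a component at a tenth of your profile would have to make up nearly all of that tail to catch the leaders. That is unlikely, and your daily counts will show the actual coverage. The shorter urine window matters little because urine carries so little of the dose.

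Methanol could also leave a polar or bound product in the fecal solids. To rival your main peaks, it would have to represent around a fifth of the fecal label, a loss that your recovery tracking would readily reveal. Ordinary modest losses would not change the ranking.

Finally, feces contain unabsorbed drug, and gut bacteria can hydrolyse conjugates or reduce N-oxides back to parent. That limits any claim about how much ponatinib the liver clears unchanged, but it does not affect your question about which forms leave the body.

You could conclude that ponatinib-derived material is excreted mainly in feces, with unchanged ponatinib and the hydroxylated metabolite as the two principal labelled forms. Each represents roughly a fifth of the dose, with the exact figure depending on pool coverage and extraction recovery. The other half of the fecal profile is spread among smaller products. Order those two standards first, using the fragmentation data to narrow down the hydroxylation site before commissioning a synthesis. A mass gain of 16 alone will not identify the isomer or exclude an N-oxide, so confirm the match by co-elution and MS/MS.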